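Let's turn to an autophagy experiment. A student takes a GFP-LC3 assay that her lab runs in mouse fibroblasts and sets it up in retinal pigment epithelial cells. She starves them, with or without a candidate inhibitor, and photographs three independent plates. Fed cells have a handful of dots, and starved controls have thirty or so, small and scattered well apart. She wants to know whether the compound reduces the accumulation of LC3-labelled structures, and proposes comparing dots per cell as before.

Where do those dots come from? LC3 is attached to forming autophagosomes, and each one that stands apart appears as its own spot. If the signal piled into one or two big clumps, partial inhibition could leave the count untouched, and we would need total area and brightness relative to cytoplasm. But she has about thirty, well separated. Fewer structures will mean fewer dots. So her plan is right. She should count every cell with fixed settings, average by well, and compare starved wells with and without compound across her plates.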